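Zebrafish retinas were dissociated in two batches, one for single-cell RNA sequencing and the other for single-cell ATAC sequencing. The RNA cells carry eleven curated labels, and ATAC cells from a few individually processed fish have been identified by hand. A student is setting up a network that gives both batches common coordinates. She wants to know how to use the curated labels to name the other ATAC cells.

Each cell yields one assay, so transfer depends on alignment between assays. In loss = original loss + λ × RNA cross-entropy, the added term contains no ATAC cells. It can therefore fall while alignment worsens. That mechanism is unproven, but the term usually brings no gain and tends to hurt GLUE, even on shared types.

Hence set λ = 0, integrate, and let each ATAC cell's 30 nearest RNA neighbors vote. Accept a positive λ only if mean per-type ATAC recall, in fish excluded from tuning, improves beyond seed variation.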